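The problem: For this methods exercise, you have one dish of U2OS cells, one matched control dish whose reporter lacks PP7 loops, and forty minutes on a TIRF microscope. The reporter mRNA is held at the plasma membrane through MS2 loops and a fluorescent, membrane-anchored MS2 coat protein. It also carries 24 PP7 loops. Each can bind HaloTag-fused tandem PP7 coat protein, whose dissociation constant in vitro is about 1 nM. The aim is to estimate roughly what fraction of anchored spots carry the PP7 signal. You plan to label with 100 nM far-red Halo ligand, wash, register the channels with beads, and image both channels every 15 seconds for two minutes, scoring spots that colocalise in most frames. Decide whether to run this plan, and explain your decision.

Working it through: The first thing that could spoil your estimate is too little coat protein on each RNA. With a dissociation constant of 1 nM, even 1 nM of free protein fills about twelve of the 24 loops, and expressed coat proteins usually sit well above that. Binding in cells could be ten times weaker and still leave many copies per spot. Your wash removes free dye, while the coat protein stays inside the cell, so it will not drain the loops.

Incomplete labelling has a similar margin. Cell-permeant Halo ligands at 100 nM generally label well in about fifteen minutes. If only half the loops were occupied and half those proteins carried dye, a spot would average six fluorophores, and well under one percent would have none. Unbound labelled protein adds background, but TIRF excites only the bottom hundred or so nanometres, where your RNA is held. Nine exposures should also cause little bleaching at ordinary power.

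Movement is a more serious candidate, because you must recognise the same spot after fifteen seconds. A single lipid anchor diffusing at 0.5 µm² per second would wander about five micrometres and be lost. However, an RNA with an MS2 array is held by many anchors, and my general knowledge of such tethered reporters is that they move hundreds of times more slowly. That gives steps of a few tenths of a micrometre between frames, and negligible displacement between promptly acquired channels.

Chance overlap could inflate the fraction. At one far-red spot per ten square micrometres and a matching radius of 0.3 µm, it would affect about three percent of spots in one frame, and fewer across most frames. Your dish without PP7 loops already reveals this, along with bleed-through and nonspecific sticking.

Finally, fifteen minutes of labelling both dishes together, five of washing and five of registration leave fifteen for focusing and a couple of movies per dish. That is enough for a rough fraction. I am fairly confident in the plan, so run it as written.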